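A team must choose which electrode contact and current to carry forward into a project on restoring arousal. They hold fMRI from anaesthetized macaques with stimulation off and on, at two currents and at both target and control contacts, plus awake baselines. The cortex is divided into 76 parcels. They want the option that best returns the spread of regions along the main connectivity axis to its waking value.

**1. Most analysts would rank the options by gradient range under default settings. Why is that risky?**

Normalized angle similarity on the strongest 10% of each row can be insensitive to state changes in a coarse atlas. An effective current could appear inert and be dropped. The cause may be reduced contrast among affinities, but this is unproven.

**2. What should the team compute before choosing?**

They should nominate a main diffusion embedding first, such as cosine at 10% density. They should then run cosine and normalized angle, each retaining 10%, 50% and 90% of connections. Kernel and density deserve this effort, whereas alpha can be held at 0.5. If any affinity graph breaks into pieces, all scans need a higher density. Ranges are comparable only under matching settings.

**3. What would justify the final choice?**

The chosen option should move range towards waking across settings and accompany independent signs of arousal, while the control contact does neither. All standardized effects should be shown. This check matters because the case for cosine rests on few animals.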